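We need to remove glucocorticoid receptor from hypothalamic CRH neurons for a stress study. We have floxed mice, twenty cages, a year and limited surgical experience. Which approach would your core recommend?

We would cross your floxed mice to Crh-IRES-Cre (JAX 012704). It needs no surgery, targets paraventricular (PVN) CRH neurons well, and fits your space and time. The tradeoff is that deletion begins in development and includes CRH cells elsewhere, such as the central amygdala and bed nucleus of the stria terminalis.

Breed Cre-positive flox/+ offspring back to flox/flox, giving one quarter knockouts and one quarter floxed littermate controls. Start with Cre heterozygous and genotype for the deleted allele to catch germline recombination. With about six breeding cages and the rest for holding, expect first adults at six months, and build to 10 to 12 per group in staggered cohorts. Include some Cre-only controls.

Check which exon is floxed before starting, because exon 2 deletion can leave a truncated receptor, making exon 3 preferable. Validate the first animals with GR immunostaining and Crh in situ hybridization, since CRH peptide stains poorly in cell bodies. One copy of this driver can be too weak for floxed Bmal1, though this varies between labs and may not apply to GR. If GR persists in CRH neurons, intercross for Cre/Cre, flox/flox mice (three more months) and stain again, checking that Cre/Cre controls without the floxed allele have normal stress responses. Then measure morning and evening corticosterone, and sample at 0, 30, 60 and 120 minutes from the start of a 30 minute restraint.

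If adult onset or anatomical restriction is essential, have an experienced surgeon inject AAV-Cre bilaterally into the PVN and wait three to four weeks, accepting missed injections and deletion in non-CRH neurons. Sim1-Cre offers broad PVN deletion without surgery, but also sacrifices CRH specificity.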